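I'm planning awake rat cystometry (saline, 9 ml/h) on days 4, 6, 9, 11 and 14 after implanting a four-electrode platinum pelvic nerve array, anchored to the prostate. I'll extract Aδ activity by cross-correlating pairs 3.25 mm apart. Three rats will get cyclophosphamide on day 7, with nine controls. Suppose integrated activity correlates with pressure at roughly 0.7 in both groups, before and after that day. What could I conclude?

Over those two weeks, the nerve goes from postoperative swelling to gradual encapsulation, which could reduce signal amplitude and weaken the relationship with pressure. Platinum itself should barely change during passive recording. If tissue reaction were large enough to matter, the correlation should fall across sessions in your nine controls. A steady 0.7 argues against that, even if amplitudes drift somewhat.

Within a session, the bladder receives 0.15 ml per minute and empties every several minutes. That is faster than natural filling, but it is ordinary for cystometry and will drive the tension-sensitive Aδ afferents. An awake rat also moves and fires efferents during voiding, both of which could track pressure. However, at roughly 2 to 10 m/s, afferent spikes cross 3.25 mm in about 0.3 to 1.6 ms. Efferent spikes have the opposite delay, and muscle pickup arrives almost simultaneously, so these are unlikely to dominate your extracted signal.

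The treated bladder meets acrolein within hours of dosing, and inflammation is strongest over roughly the first two days. Day 9 should therefore still capture cystitis, whereas days 11 and 14 increasingly reflect recovery. I would look at day 9 separately and use shortened voiding intervals to confirm the effect.

You could conclude that the array records Aδ-range afferent activity that tracks bladder pressure in awake rats through day 14, sharing about half its variance, and that it continued to do so in three rats given cyclophosphamide. This supports its use as a chronic indicator of bladder pressure. Whether the afferents became sensitised is a separate question, because firing could double at every pressure without changing the correlation. For that, compare each rat's activity-pressure slope and threshold before and after treatment against the drift in controls.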